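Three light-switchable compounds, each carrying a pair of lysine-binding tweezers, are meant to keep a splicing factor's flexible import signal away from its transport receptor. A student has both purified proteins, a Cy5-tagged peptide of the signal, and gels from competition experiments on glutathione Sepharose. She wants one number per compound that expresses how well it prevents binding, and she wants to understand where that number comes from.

A gel band counts prey held by bait plus any tethered by resin-bound tweezers. Adsorption also lowers the free dose. Bands therefore confound potency with stickiness, so we remove the beads.

In solution, the peptide tumbles more slowly when receptor binds, raising its fluorescence anisotropy, r. With total peptide F, total receptor x and complex B, mass action gives (F − B)(x − B) = KD × B.

Writing S = F + x + KD, the physical root is B = [S − √(S² − 4Fx)]/2.

If binding leaves brightness unchanged, r = r0 + (rmax − r0)B/F, where r0 and rmax describe receptor-free and saturated peptide. Tweezers can quench the dye, so track intensity too.

Covering the signal makes more receptor necessary, increasing the fitted KD. Accordingly, preincubate 50 nM peptide with 20 µM compound, then titrate receptor with both held constant. The reverse order may fail to displace a tight complex. True equilibrium would erase that difference, so match timings and check for drift.

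Her number is apparent KD divided by solvent-only KD. Larger means better blocking, although curves short of saturation may leave compounds tied.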